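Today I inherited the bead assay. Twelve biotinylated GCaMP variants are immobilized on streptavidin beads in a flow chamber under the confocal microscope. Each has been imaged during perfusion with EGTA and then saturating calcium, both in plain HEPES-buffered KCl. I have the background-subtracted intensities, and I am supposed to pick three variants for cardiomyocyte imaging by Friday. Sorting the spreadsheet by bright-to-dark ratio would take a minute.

I should rerun the beads with 1 mM free Mg²⁺ in both solutions, allowing for EGTA binding, before dropping any variant. Inside myocytes, magnesium could make the calcium-free state several times brighter while leaving the saturated state alone. Since one mutation can transform that sensitivity, my spreadsheet may hide the best candidate. I will image the same beads in all four solutions and sort by saturated over calcium-free intensity with magnesium. I cannot assume all twelve behave like the few sensors already characterized, so I will also check my picks in myocytes.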